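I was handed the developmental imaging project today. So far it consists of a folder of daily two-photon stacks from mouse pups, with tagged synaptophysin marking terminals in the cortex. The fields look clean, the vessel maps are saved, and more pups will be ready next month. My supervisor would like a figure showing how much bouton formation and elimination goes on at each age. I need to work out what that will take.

The standard move would be to treat these like spines, aligning consecutive days and calling unmatched puncta gained or lost, but that assumes they stay put. Young puncta move, split and merge within minutes, and every relocation would hand me two false events. Since travel falls off with age, I could draw a convincing decline in turnover without any real decline.

Could I keep just the big ones? No, because they move as well. A generous matching radius would only let in neighbors. I therefore need two analyses.

The existing folder can tell me about net change, since shuffling puncta within a volume preserves their number. I'll line up each volume by its vessel shadows and count in 3D with one set of parameters, starting with diameters of 0.5–5 µm. I'll drop sessions where bone has crept in or mean punctum intensity has shifted. Then I'll compute D = count/volume and 100 × (D₂ − D₁)/D₁, using three-day bins if necessary. I want to see every field's curve before pooling, and my statistics must recognize fields from the same pup. A flat curve could still conceal balanced gains and losses.

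For individual behavior, I need next month's pups. At each age I'll take stacks every 30 seconds for up to 30 minutes and track in 3D. I'll provisionally call steps above 0.1 µm/s movement, checking that stationary puncta jitter less than that. A Gaussian mixture fitted to diameters will separate small from large, perhaps near 2.5 µm, and each class gets its own fraction moving per five minutes. For movers, I'll give speed, plus path length and net displacement each divided by movie duration. Splits and merges each get a rate of 100 × events/(puncta × minutes).

I should stay cautious. The evidence for this mobility is narrow, most puncta will probably sit still while I watch, and the daily inflation is unmeasured. I'd reconsider matching only if my movies showed negligible travel beyond the radius. Without a postsynaptic marker, I also can't call the movers synapses.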